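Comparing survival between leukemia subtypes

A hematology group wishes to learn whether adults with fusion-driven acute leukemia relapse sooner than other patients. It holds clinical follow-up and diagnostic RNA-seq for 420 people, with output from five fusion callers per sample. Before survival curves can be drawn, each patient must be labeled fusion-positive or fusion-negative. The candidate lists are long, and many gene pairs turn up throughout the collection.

The curves can be no better than the labels. Deleting whatever is common in the merged lists is unsafe, because a single prolific caller may scatter false reports of a true driver across the cohort. Its real carriers then enter the negative group and distort the comparison.

Build a table of patient, sample, unordered gene pair and caller, using standardized gene names. Apply a vote threshold before anything else, tuning it on confirmed cases and stopping short of all five. A pair's consensus frequency is the number of patients reaching that threshold in one sample, divided by 420. Exclude pairs above a cutoff comfortably beyond the commonest driver's prevalence. The usual starting value of 10% may be too low in leukemia.

Tabulate frequency by caller as well. Recurrence confined to one program discredits only that program's vote, while two noisy programs may share an error. Next remove read-throughs and weakly supported calls, sparing known pathogenic pairs with two votes from all filters.

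These frequency rules rest mainly on reasoning. Verify them against cytogenetically confirmed patients, omitting each from the counts, before fitting survival models.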